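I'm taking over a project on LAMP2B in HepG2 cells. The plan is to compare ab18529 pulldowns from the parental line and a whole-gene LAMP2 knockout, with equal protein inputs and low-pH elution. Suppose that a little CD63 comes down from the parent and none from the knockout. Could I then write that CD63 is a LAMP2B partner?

A knockout control feels decisive, but this one removes several related proteins at once, while my claim concerns just one. When a control deletes both the intended target and whatever the reagent might confuse with it, the signal vanishes under either explanation.

Deleting LAMP2 takes away LAMP2A as well as LAMP2B, and LAMP2A associates with CD63 and Alix. If my antibody collects it, I would get exactly the supposed result with no contribution from LAMP2B. I could say that recovery depends on LAMP2, but naming the isoform might send the whole project after the wrong tail.

And ab18529 can collect substantial LAMP2A. It probably cross-reacts, though association between isoforms hasn't been excluded, and the observation rests on one human line. My first addition will be an ab18528 blot of the parental eluate, to look for LAMP2A directly. My second will be a knockout confined to exon 9A, with LAMP2B and CD63 verified in its input. If CD63 is lost from that pulldown, its recovery depends on LAMP2A. I'll write "LAMP2B partner" only if it stays, and then disappears when LAMP2B is removed.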